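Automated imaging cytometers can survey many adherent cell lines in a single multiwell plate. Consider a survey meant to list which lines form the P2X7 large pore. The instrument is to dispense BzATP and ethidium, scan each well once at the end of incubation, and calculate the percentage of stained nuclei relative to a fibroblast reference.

Program repeated scans, and give every line TO-PRO-3 wells alongside its ethidium wells. A canonical pore should admit both molecules, and entry of the smaller ethidium does not guarantee entry of the larger. In HCLE corneal epithelial monolayers, ethidium reaches about as many cells as in fibroblasts, but it arrives later, and TO-PRO-3 remains undetectable. A single final ethidium scan misses both differences, however many nuclei it counts. Whether other lines behave this way has to be measured individually.

Use 100 µM BzATP at 37°C and 5% CO2, stimulating few enough wells at once to follow each throughout the 20 minutes. Provide vehicle and selective antagonist wells for each dye and line. Export time to first uptake as well as percentage positive. Set the software to reject detaching cells, which can take up TO-PRO-3 above an unstained monolayer.

Accept a plate only when the reference takes up both dyes and the antagonist reduces that uptake. List lines meeting the same standard as having evidence of the canonical pore. Place those admitting only ethidium in their own category, named for that observation, instead of calling them pore-positive or pore-negative.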